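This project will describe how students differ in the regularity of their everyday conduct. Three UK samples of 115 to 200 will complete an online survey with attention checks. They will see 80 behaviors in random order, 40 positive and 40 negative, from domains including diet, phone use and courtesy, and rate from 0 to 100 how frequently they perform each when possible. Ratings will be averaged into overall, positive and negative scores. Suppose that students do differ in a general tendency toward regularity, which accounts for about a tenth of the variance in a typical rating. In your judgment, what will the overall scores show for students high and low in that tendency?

With only a tenth of each rating's variance coming from the general tendency, any single behavior will rank students poorly. The question is whether the remaining variation cancels on averaging. If it is largely independent across behaviors, reliability for 80 items is 8 divided by 8.9, or about 0.90, and about 0.82 for each 40-item score. Falling below 0.70 would require the items to behave like only about 20 independent ones. Clustering within domains will cost some precision, but so large a loss is unlikely with this varied a list.

Some differences between students would not cancel. A habit of choosing high numbers affects every item and could blur the ranking somewhat, although it is unlikely to overturn ratings of concrete activities. Wanting to look good raises positive ratings and lowers negative ones, so the balanced list largely offsets it.

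Students high in the tendency should therefore have clearly higher overall scores than those low in it, in all three samples. Assuming a rough item standard deviation of 30 points, students one standard deviation above and below the mean would differ by about 19 points, against a measurement error of roughly 3 to 4 points per score.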